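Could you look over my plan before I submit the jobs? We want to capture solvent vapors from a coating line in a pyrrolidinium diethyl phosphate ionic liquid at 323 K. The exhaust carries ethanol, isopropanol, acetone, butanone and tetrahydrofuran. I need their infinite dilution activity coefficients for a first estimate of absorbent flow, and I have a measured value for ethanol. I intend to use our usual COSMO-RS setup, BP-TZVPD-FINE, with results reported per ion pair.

A hasty switch to a cheaper level would probably cost you accuracy. That switch pays for hydrocarbons in diethyl phosphates, where FINE overestimates alkanes about tenfold, BP-SVP-AM1 comes closest while running low, and BP-TZVP runs lower still. Your exhaust contains only alcohols, ketones and a cyclic ether, the families for which FINE is the best starting choice. Go ahead as planned, generating both solutes and ions at that level. Experience varies between laboratories, so check the prediction against your ethanol value, and use the measurement itself in the design.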